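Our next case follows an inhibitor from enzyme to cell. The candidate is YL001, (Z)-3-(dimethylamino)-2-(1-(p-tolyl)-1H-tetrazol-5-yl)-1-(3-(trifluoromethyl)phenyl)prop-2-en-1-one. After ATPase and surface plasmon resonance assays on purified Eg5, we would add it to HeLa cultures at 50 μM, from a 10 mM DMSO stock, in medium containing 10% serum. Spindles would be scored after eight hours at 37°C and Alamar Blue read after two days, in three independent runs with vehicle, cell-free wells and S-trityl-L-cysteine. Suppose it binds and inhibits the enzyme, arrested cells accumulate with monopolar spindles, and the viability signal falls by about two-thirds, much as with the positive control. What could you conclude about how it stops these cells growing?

Eg5 is a kinesin that uses ATP to slide antiparallel microtubules apart, separating the two spindle poles. When it is inhibited, the poles stay together, the chromosomes surround a single aster, and the spindle checkpoint holds the cell in mitosis. Prolonged arrest usually ends in death or an abnormal exit from mitosis. Alamar Blue measures the culture's reducing activity, so it falls when there are fewer metabolically active cells.

Our assays follow that sequence. Surface plasmon resonance shows binding, the ATPase assay shows inhibition, and the spindles show the expected consequence in cells well before we read viability. The vehicle control accounts for the 0.5% DMSO, and the cell-free wells for direct effects on the dye.

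We might wonder whether the α,β-unsaturated ketone reacts with many cellular proteins and simply poisons the cells. For that to explain our results, it would have to be appreciably reactive and also imitate Eg5 inhibition. Here the β-dimethylamino group donates electrons into the conjugated system, making it an enaminone, a much weaker Michael acceptor than an ordinary enone. Moreover, widespread protein damage would tend to stall cells in interphase, disrupt microtubules generally or kill cells regardless of their stage. Our cells continue into mitosis and accumulate with the particular defect predicted from the purified enzyme. Their loss of signal also resembles that with S-trityl-L-cysteine, so there is no excess toxicity needing another explanation.

We can therefore conclude that YL001 most likely stops HeLa cells growing by inhibiting Eg5, preventing bipolar spindle formation and arresting them in mitosis. The two-thirds fall in signal reflects a correspondingly smaller viable population, through lost divisions and probably some death after arrest.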